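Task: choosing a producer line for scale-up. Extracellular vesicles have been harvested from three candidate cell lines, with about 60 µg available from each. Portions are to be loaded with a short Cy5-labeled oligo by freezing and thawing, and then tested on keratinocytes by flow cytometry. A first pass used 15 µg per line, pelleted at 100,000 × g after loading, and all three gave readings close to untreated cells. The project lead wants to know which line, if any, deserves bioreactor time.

A hasty report would reject all three lines, although the cells may have received almost no loaded vesicles. At this scale, a single ultracentrifugation after loading can erase nearly all vesicle-associated signal. The likely cause is poor pellet recovery, possibly with some cargo leakage. Any ranking could therefore reflect which pellet survived best.

**Remedy: repeat without the spin, and measure what free oligo contributes.**

1. Combine 15 µg of each prep with 1 nmol of oligo in 20 µL of Opti-MEM.
2. Run three cycles of freezing in liquid nitrogen, holding at −80 °C for 10 minutes, thawing at 25 °C, and shaking at 700 rpm for 10 minutes.
3. Transfer each entire mixture, unwashed, to about 100,000 keratinocytes in a final 250 µL of medium. Any serum must be vesicle-depleted.
4. Give control wells 1 nmol of oligo in the same buffer without vesicles, so that both conditions contain 4 µM. Match the input, because most oligo probably remains free. Add untreated and lipofected wells.
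5. Incubate for 4 hours, wash the cells, and run the cytometer.
6. For each line, subtract free-oligo fluorescence from loaded-vesicle fluorescence. Rank these differences, and list the percentage of positive cells too.

**If the differences are small:** Harvest more material and titrate toward 50 µg. Natural vesicles may deliver only modestly, so replicate before choosing a winner. An excess signal proves neither encapsulation nor cytosolic delivery.

**To confirm the fault:** Capture a parallel loaded prep on 4 µm aldehyde/sulfate latex beads before and after spinning. Wash the beads at low speed, and check that oligo alone leaves them dark. This check matters because the evidence for the loss comes from one laboratory. Bead positivity is not proportional to recovery.

**If free oligo enters the cells readily:** Purification is necessary, so scale up and verify recovery first.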